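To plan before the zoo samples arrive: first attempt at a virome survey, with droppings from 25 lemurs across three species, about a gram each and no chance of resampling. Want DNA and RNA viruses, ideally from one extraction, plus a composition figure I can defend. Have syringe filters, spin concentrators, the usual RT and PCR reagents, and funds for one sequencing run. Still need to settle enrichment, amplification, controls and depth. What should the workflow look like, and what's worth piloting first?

I'll use filtration and nuclease treatment, one total nucleic acid extraction and lightly amplified libraries, keeping half of each dropping at −80 °C.

- For enrichment, I'll homogenise 200 mg in 2 ml SM buffer, clarify and filter at 0.45 µm, which spares larger viruses. Then I'll digest with DNase and RNase for an hour at 37 °C and lyse immediately, without carrier RNA.
- Random-primed RT and second-strand synthesis will feed a low-input kit, with about 12 to 15 cycles and unique dual indexes. SISPA is my fallback for poor yields. MDA inflates small circular ssDNA genomes, but they can dominate just as much when tagged RT goes straight into PCR. That varies between labs, so I'll check the spiked M13 to lambda ratio before and after amplification in the pilot.
- Each batch will mix species and include a blank. I'll add a mock community and three duplicate preps overall.
- About 10 to 20 million 150 bp read pairs per sample should assemble the abundant viruses.

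The pilot needs practice droppings, ideally from the zoo, spiked with lambda, M13 and MS2. Following those by qPCR and RT-qPCR will show losses without spending the run, and whether 100 kDa concentrators help. I'll ask keepers to freeze samples promptly without lysis preservative, which would defeat enrichment, and record animal and enclosure.

The figure will show each animal's share of viral reads by family, with DNA and RNA viruses separate, unclassified viruses visible, and the mock and duplicates alongside.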